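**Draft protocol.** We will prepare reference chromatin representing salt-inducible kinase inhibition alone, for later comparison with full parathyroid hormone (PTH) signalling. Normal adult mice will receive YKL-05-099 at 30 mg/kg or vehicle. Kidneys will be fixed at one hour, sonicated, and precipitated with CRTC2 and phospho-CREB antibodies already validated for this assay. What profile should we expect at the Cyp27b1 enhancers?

**Comments.** Antibody specificity is the usual worry, but your validation covers it.

Less secure is the assumption that one drug changes one thing. When a coupled process feeds the same readout, its contribution is silently included. Catalase, used to remove peroxide from honey, can also blunt another antibacterial ingredient, making peroxide seem more important than it is.

Here the coupled process is hormone secretion. On paper you should get CRTC2 with little extra phospho-CREB. In practice phospho-CREB can climb severalfold, probably because this downstream inhibitor can raise PTH itself. Your reference would then contain the very signalling it is meant to exclude. The rise isn't seen in every laboratory, so check before banking material:

1. Assay serum PTH and FGF23 from 30 minutes to 24 hours, including harvest and three hours.
2. Add the structurally unrelated inhibitor SK-124, with its own vehicle.
3. Harvest a PTH-injected control at 30 minutes, since its phospho-CREB response is over by 60.
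4. Take your reference from an inhibitor that recruits CRTC2 without raising PTH.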